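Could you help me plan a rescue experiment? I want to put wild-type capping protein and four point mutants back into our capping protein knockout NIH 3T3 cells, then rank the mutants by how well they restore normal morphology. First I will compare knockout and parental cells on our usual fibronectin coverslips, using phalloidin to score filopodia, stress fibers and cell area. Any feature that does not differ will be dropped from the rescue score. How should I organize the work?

Add bare glass or poly-L-lysine coverslips to that first comparison, before you drop anything. Fibronectin hides the filopodia phenotype of these knockouts. On it they fill with stress fibers and build more and larger focal adhesions, whereas on either weakly adhesive surface they make numerous filopodia. Your pilot would discard a feature that the mutants ought to be tested against.

1. Seed both lines on the added surface and on fibronectin (20 µg/mL for one hour), with identical serum and plating time.
2. Wash and fix gently, since the knockouts hold poorly to glass and poly-L-lysine.
3. Stain with phalloidin and count filopodia, comparing knockout with parental cells within each surface.
4. Run the filopodia rescue on a surface that shows a clear knockout excess, including parental cells, empty-vector knockouts and the wild-type rescue.

Stress fiber rescue can still be scored on fibronectin. For filopodia, rank the mutants by how far they return the count toward the parental level on the surface that reveals the defect, and name that surface with the ranking.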